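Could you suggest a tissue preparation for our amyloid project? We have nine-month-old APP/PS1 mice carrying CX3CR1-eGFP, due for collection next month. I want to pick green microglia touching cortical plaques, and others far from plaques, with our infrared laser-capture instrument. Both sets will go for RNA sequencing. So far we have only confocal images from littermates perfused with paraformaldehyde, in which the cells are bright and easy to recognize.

The standard choice would be to fix these brains too, since eGFP is faint after simple fresh freezing, but even moderate fixation gives less RNA of poorer quality. Use sucrose on unfixed tissue, which keeps bright cells recognizable after dehydration and permits RNA integrity numbers above 8.

1. Perfuse 20 ml of PBS followed by 20 ml of 20% sucrose in PBS, then soak the brain overnight in cold 30% sucrose in PBS. This step matters most.
2. Freeze in −40 °C isopentane and hold at −80 °C for one day to six months.
3. Cut 8-µm sections and use the frozen slides within two days.
4. Give slides one minute in 70% ethanol, one minute in 0.165% thiazine red in 75% ethanol to show plaques, and three 15-second rinses in 75% ethanol.
5. Dehydrate in 95%, 100% and 100% ethanol for a minute apiece, clear twice in xylene for five minutes, and vacuum-dry for at least an hour.
6. Capture within three hours, pooling about 400 cells per sample.

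Check visibility and RNA integrity on one dried slide before committing the cohort.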